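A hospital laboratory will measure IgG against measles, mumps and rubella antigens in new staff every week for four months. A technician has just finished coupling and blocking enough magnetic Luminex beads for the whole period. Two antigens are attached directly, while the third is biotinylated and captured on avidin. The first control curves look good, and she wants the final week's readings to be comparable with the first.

**1. Why is using one refrigerated batch insufficient?**

Weeks at 4°C can raise or lower signals from less stable antigens, particularly biotinylated ones, defeating any plate-wide correction.

**2. What should she do today?**

She should freeze single-use portions of each region at −80°C in ordinary storage buffer, away from light. Both attachment types tolerate one thaw. Refreezing is untested.

**3. How can she confirm that this works?**

Long-term evidence is thin. She should check that frozen and refrigerated beads give overlapping serum titrations after 24 hours, then follow freshly thawed control serum on every plate.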